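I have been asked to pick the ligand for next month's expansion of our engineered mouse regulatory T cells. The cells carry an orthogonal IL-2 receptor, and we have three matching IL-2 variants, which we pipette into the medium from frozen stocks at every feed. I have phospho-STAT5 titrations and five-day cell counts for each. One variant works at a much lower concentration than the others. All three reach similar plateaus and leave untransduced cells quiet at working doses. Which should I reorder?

Is there any reason to distrust the potency ranking? There would be if the cells continuously made the ligand fused to its own receptor. In that arrangement a potent variant can barely signal while a weak one sustains the cells, possibly because tight binding gets the receptor removed early. But our ligand comes out of a tube, so the titrations measure it just as we will use it. I will reorder the most potent variant and feed at a dose that reaches the growth plateau while sparing untransduced cells.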